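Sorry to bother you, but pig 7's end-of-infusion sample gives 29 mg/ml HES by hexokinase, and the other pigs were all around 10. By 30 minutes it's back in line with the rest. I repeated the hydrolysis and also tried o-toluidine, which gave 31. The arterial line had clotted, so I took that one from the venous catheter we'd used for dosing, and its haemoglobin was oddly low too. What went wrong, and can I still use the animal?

That sample was almost certainly contaminated with infusate left in the dosing catheter, which explains both the high starch and the low haemoglobin. Your assay is fine. With a 6% product, infusate making up about 38% of the plasma would turn 10 mg/ml into 29. Albumin or total protein should be down by a similar proportion if you want confirmation.

Keep the pig, but exclude every measurement from that draw and document why. Report its peak as missing, and check whether group AUC changes when you omit this animal, since its early portion will need estimating.

Next time, place a spare sampling line. If you must use the dosing catheter, flush it well with saline and discard at least three dead-space volumes first.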